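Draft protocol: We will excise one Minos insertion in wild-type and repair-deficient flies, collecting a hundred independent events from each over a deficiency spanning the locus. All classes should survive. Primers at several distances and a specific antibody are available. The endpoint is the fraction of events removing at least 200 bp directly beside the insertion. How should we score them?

Comments: An intact homologue could mask deletions in PCR, but the deficiency removes that worry. The subtler issue is sorting by size, which loses real cases whenever some are too small to qualify. In a mutant hunt this matters, because a Minos excision can give a normal band and intact exons yet no detectable protein.

Such lines may occur here too. However, your endpoint is itself defined by size and position. A protein-negative line with intact flanks correctly counts as having no flanking deletion, so PCR answers your question.

1. Amplify across the site in every line.
2. Resolve failed reactions with a control amplicon and more distant primers.
3. Confirm breakpoints, and compare the fractions that lose at least 200 bp.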